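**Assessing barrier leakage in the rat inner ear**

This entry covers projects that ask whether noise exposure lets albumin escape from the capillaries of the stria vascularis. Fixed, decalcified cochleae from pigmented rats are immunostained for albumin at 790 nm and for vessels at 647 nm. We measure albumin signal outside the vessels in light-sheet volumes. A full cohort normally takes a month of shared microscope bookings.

Most people would first put the whole cohort into dibenzyl ether (DBE), since the dyes tolerate it. However, mouse stria stored there beyond one to two weeks fluoresces nonspecifically in both channels, especially 790 nm. Such background can exceed staining and would resemble leakage.

1. Leave waiting specimens in PBS with azide, dark at 4 °C, to postpone solvent exposure. This hold is reasonable but unvalidated.
2. Start one session's specimens three days ahead. Remove water with 20, 40, 60, 80 and 100% ethanol, an hour apiece, then fresh 100% overnight. Never rock them, because agitation can split the organ of Corti.
3. Remove lipid with 2:1 dichloromethane and ethanol for three hours, then two 15-minute dichloromethane washes. Clear in DBE for about a day.
4. **Image within one week**, because subtracting adjacent background cannot correct the later glow.
5. If delays are likely, replace step 3 with ethyl cinnamate, at least overnight, which allows several weeks of dark storage. Check that residual pigment does not obscure albumin.
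6. Chart strial intensity over time in controls lacking primary antibody, because limits for rats are unknown.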